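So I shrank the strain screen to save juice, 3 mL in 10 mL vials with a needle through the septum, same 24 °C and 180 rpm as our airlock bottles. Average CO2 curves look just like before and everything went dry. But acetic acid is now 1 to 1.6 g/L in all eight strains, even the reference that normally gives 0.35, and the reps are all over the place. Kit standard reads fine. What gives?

Most likely your vials are getting too much air, so go to 5 mL and stop shaking. You have 7 mL of headspace over 3 mL of shaken juice, and an open needle lets oxygen in where an airlock wouldn't. Mild aeration tends to lower acetic acid, but shaking so small a fill can drive both it and acetaldehyde far above wine levels and scatter the reps, even while average CO2 curves look normal. Differences in septum leaks and finishing time can add more scatter.

There are two ways that air becomes acetate. The yeast itself can make it under sustained aeration, including from ethanol after dryness, and that's my first guess. If the juice wasn't sterile, acetic acid bacteria are also a real possibility, and would explain the scatter too. Evaporation can't account for a threefold rise, and the assay is probably fine, though rerunning an old bottle sample beside a diluted vial sample is a cheap check.

Look at your worst vials under the microscope today, and plate them and the juice on GYC agar with natamycin or cycloheximide. Colonies that clear the chalk within about a week at 28 °C point to bacteria. In that case, clarify and filter the juice at 0.2 µm and sterilise the vials, septa and needles.

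The effects of fill and shaking vary between labs, so check with just the reference first. Compare your current setup with 5 mL static and 5 mL shaken, using fresh septa and fine needles of about 27 gauge, plus one bottle as a control. Expect static vials to be slower but more repeatable. Harvest three vials of each at two thirds of expected CO2 loss, at dryness and three days later, and compare acetate means and CVs. A rise after dryness means harvest timing matters too.

For the screen itself, spin down and freeze each vial as its weight levels off, otherwise your fastest strains wait longest in air and can look the worst. If the reference still won't come back near 0.35 g/L, connect the needle to a water trap or use 12 mL in 20 mL vials. Don't rank strains on this run's acetate.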